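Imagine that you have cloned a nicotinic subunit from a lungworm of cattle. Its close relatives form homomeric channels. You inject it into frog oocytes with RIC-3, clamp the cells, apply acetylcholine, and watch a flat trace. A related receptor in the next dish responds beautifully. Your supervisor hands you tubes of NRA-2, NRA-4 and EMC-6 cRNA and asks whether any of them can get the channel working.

Most people would put all three in one needle, reasoning that if anything in there helps, a current will appear. But that assumes an extra helper can do no harm. In an oocyte, proteins that each rescue a receptor can leave it almost silent when supplied together. That can happen even with NRA-2 and NRA-4, which we think of as partners. Perhaps an unbalanced set disrupts assembly, or perhaps the RNAs compete for translation. We don't know, and the evidence comes largely from one receptor.

So you prepare four dishes alongside your positive control. One gets receptor and RIC-3. Each of the others gets those two plus a single candidate, at 12.5 ng per cRNA in 50 nL. On day three, apply 100 µM acetylcholine to 12 to 15 cells from each dish. Look closely, because you are hunting for tens of nanoamperes.

Repeat your winner with another frog's oocytes. Only then add another helper, holding total RNA constant with an unrelated transcript, and keep it only if it beats that winner. If every single addition fails, move on to pairs.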